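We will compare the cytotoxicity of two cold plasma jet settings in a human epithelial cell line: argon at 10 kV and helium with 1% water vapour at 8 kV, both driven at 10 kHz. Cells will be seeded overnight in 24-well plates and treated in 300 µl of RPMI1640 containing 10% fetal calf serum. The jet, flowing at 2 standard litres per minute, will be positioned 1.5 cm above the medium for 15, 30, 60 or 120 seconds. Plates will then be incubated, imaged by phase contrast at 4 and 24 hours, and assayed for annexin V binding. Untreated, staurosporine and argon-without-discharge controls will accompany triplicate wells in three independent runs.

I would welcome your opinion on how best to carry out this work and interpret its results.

Your dose begins as reactive species in the plume, some of which dissolve in about 1.6 mm of medium. Short-lived radicals are consumed near the surface or by serum, so the cells mainly receive longer-lived products such as hydrogen peroxide and nitrite. Keep medium volume, serum lot, cell density and time in treated medium constant.

Water travels the other way. Your longest exposure passes four litres of gas, which could carry roughly 70 to 90 µl if it left saturated at room temperature. Brief contact and evaporative cooling should keep the actual loss to perhaps 10 to 40 µl, with proportionally less at shorter times. Substantial osmotic killing would probably need a loss of a third or more, so evaporation is unlikely to dominate. The stream might also push medium aside and injure a central patch. Your argon-only control tests both effects, and dry, dense argon is a demanding test compared with humidified helium. Run it for the full 120 seconds, and weigh a plate before and after exposure with the discharge on to capture any additional loss from heating.

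Next, dying cells round up and detach, so discarding the medium would lose much of your signal. Pool the medium and washes with gently detached cells, stain in calcium-containing buffer, and include propidium iodide and a cell count. Annexin V alone also labels cells with ruptured membranes.

I would go ahead, adding a helium/water gas-only well for completeness and covering neighbouring wells during treatment. Expect rounding and annexin binding to increase with exposure, with gas-only wells close to untreated ones. That pattern supports plasma-induced cytotoxicity, and early annexin-positive, propidium-negative cells would be consistent with apoptosis. Compare the exposure times giving half-maximal death, and attribute any difference to the complete settings, since gas, humidity and voltage change together.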